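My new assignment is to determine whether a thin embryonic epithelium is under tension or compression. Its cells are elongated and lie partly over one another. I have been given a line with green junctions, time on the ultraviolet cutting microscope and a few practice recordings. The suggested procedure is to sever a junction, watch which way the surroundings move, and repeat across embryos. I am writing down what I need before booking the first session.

The answer rests on direction, so what else could change it? With overlapping flat cells, a nucleus may sit directly under my target, even one belonging to a neighbour. In the amnioserosa, hitting nuclei is associated with outward movement although most cuts move inward. With green junctions alone, I could report tensed junctions that do not exist.

My priority is therefore a red histone marker. I will gauge the spread of damage from pilot shots, take a stack through the nuclei right before firing, and cut only where I have that much clearance. Afterwards I will take another stack and get it scored for nuclear injury with the direction concealed. Hits get their own row in the results.

For movement, I will try particle image velocimetry on 3 µm projections from one second before and five seconds after the shot, with interrogation and search windows of 3 and 6 µm. The smallest tenth of vectors goes out as noise. With the cut at c, each vector v at p gives cos θ = v·(c−p)/(|v||c−p|), and angles under 90° count as inward. I want speeds and an inward fraction for each embryo. Over that same interval, uncut tissue should be nearly still and a known tensed tissue should spring open.

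What if some cuts move outward? I will set direction against hit status and entertain tension only if the movement survives sparing the nuclei. Any outward practice recordings stay unexplained and possibly artefactual. Since the link is a correlation from a single tissue, I should also aim over nuclei deliberately and compare.

Inward movement needs care too. Cut cells can lose their microtubules within a minute, starting in seconds, so neighbours may be pushing into unsupported cells. Leakage and wound contraction also remain possible. Before claiming compression, I will compare straight, curved and tricellular junctions and look for bulging in live cross sections.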